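How many substances can one peak or spot hold?

Certain enzymes lengthen a chain with neutral and charged units in turn. On an anion-exchange column, one unit hastens a short chain's exit and the other delays it, so product can emerge with the starting material. A dense gel can separate them.

Trichoderma fungi can make a compound that travels with the hormone auxin on a chromatography plate. Its position suggests auxin, but its colour after spraying does not.

In each case, position merges two things that another property distinguishes.

**Exercise.**

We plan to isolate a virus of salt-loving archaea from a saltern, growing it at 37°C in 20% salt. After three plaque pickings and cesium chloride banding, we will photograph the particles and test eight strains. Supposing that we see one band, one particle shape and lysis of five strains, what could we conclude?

**Solution.** Identity here depends on traits that different things can share, and such traits tend to give too low a count. The band corresponds to the column peak, and particle shape to the spot's position. Two viruses could be recorded as one with their combined hosts.

Plaque picking has no counterpart in the chemical cases and ought to help. Yet two distinct, identical-looking cyanophages can survive three rounds and banding together, then recur in single plaques. The evidence is slender and the reason unknown, so for archaeal viruses this is only a suspicion.

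Conclude that the stock lyses five strains. To go further, sequence DNA from its nuclease-treated particles, assemble all clean reads de novo, and count complete genomes. If there are several, test lysates from fresh single plaques with primers specific to each.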